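Anyone extracting magnetic particles from bacteria would assume that more iron in the product means a better harvest. But intact bacteria follow the magnet too, and can survive purification. An inferior method may therefore come out ahead, probably because those cells carry both trapped particles and iron of other kinds.

A microscopist may equally assume that a voltage sensor's light all comes from the cell surface. At one of the two wavelengths used, however, internal compartments also shine, probably owing to their acidity, and whole-cell readings give voltages that are too positive. In both cases, an uninvited contributor is booked under the target's name, and repetition cannot average it away.

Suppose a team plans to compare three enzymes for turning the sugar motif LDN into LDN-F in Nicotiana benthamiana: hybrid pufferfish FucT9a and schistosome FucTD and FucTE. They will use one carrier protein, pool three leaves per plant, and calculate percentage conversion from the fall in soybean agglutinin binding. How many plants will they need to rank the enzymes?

That percentage is as inclusive as the iron or the light. The agglutinin recognises LDN's outer sugar, GalNAc, and binding fails whether added fucose masks that sugar or the sugar is absent. FucT9a happens to yield substantial fucosylated GlcNAc, with no GalNAc attached, and limited LDN-F. The other two yield mostly LDN-F. All suppress binding, so any number of plants could return a false tie.

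Unlike stray cells, the unwanted sugars cannot be washed out, because they are attached to the carrier. Distinguish them by mass. Release glycans with PNGase A and record spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. With anthranilic acid labelling in negative mode, on a core bearing xylose and fucose, the side product appears at m/z 1657 and single LDN-F at 1860. Estimate each product's share of total glycan intensity after digestion, and set plant numbers from how those shares vary in a pilot.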